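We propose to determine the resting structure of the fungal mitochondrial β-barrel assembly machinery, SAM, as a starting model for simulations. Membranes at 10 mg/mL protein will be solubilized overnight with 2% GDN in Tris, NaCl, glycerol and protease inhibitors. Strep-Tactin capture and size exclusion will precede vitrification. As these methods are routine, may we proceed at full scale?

Review. I would revise one thing. The proposal takes the particle in detergent to be the unit found in the membrane. Yet solubilized complexes are free to adhere to one another at exposed edges, and the product can look well ordered while being artificial.

SAM pairs in just this way, upside down through its barrel edge strands, with the lateral gates open. A single resting complex can be either open or closed, so your simulations could begin from a gate shaped by its neighbour and overlook the closed state.

Please add 200 mM arginine to the solubilization, wash and elution buffers, readjusting them to pH 8.0. This enriches single SAM complexes, probably by reducing nonspecific sticking, and works with your GDN extraction. You can omit it at size exclusion. Before scaling up, compare small preparations with and without it on blue-native PAGE, including the final concentrate. Proceed when single complexes predominate and SDS-PAGE shows all the subunits.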